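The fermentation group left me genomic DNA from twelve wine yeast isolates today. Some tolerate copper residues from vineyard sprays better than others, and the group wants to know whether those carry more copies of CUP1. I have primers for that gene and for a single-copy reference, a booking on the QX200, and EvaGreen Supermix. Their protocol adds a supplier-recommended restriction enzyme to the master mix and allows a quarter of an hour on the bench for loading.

CUP1 copies sit side by side, and the instrument counts pieces of DNA. If an array stays whole, ten copies can look like one. That would flatten exactly the differences I am meant to find.

I cannot take the supplier's recommendation as proof of cutting. In this supermix, HindIII-HF and BamHI-HF can leave DNA largely intact at room temperature and need 37 °C, whereas ScaI-HF does cut on the bench, if not always completely. That knowledge rests on one laboratory and one formulation, so I need to see what my own combination does.

1. I will check the repeat map. The enzyme must cut between neighboring targets and leave both amplicons whole, or I need another one.
2. I will prepare a pair of 22 µL reactions containing 1× supermix, 5.5 U of enzyme and roughly 140 ng of yeast DNA. That amount is for visibility on a gel, and the counting wells will need far less.
3. One tube will spend 15 minutes on the bench while the other spends 15 minutes at 37 °C. My controls will be uncut DNA and DNA digested in the enzyme's supplied buffer.
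4. I will run all four on agarose. A tight band near the top means failure, while a smear resembling the digested control means that the enzyme is working.
5. I will build the successful condition into the protocol ahead of droplet generation. If there is none, I will swap enzymes or digest first and dilute the product into the mix.
6. I will check that any warming leaves the blanks unchanged, and that a tolerant isolate gives the same copy number as a predigested aliquot. Bulk DNA can smear while some repeats stay joined.

Only then will I divide CUP1 by the reference to get copies per haploid genome and compare the isolates.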